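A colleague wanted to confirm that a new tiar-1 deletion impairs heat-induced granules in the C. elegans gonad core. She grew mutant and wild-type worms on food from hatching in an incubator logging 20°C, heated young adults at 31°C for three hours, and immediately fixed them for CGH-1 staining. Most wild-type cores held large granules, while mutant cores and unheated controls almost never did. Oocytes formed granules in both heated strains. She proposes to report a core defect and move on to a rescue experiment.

Her reading is sound. Empty cores beside responsive oocytes can mislead when worms have been raised at 24°C, as germline transgenic strains often are. That history nearly eliminates large core granules even in wild-type animals, while sparing oocyte granules and heat-shock reporter induction. The remedy in that case is to regrow the animals at 20°C.

Her worms, however, spent their whole development at a recorded 20°C, so warm rearing cannot explain the difference. The wild type from the same incubator responded strongly, and prompt fixation left no time for granules to disperse. The mutant pattern is also the one expected from losing tiar-1, since core and oocyte granules have different requirements.

She should report the fractions of cores with large, small and no granules, excluding perinuclear P granules and presenting oocytes separately. Her claim should stay with granule formation, because these images say nothing about embryo survival. The rescue can go ahead under the same conditions, with no extra temperature comparison.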